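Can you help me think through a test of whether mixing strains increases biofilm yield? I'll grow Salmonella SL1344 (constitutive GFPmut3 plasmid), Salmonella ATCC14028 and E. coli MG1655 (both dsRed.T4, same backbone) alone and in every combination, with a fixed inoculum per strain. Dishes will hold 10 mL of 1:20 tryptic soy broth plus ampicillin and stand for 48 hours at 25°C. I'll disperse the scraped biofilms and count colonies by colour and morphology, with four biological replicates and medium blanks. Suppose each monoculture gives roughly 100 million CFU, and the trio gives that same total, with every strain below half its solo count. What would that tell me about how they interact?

Because the inoculum per strain is fixed, three strains growing without affecting one another would each reach their solo yield, totalling roughly 300 million CFU. A total of 100 million, with every strain below half its solo count, means that each does worse in company.

Unequal fluorescent protein burden could shift the strains' shares. However, each strain carries the same construct alone and in mixture, and the similar monoculture yields argue against a severe cost. A modest cost might alter their ranking, but would not explain all three declining together.

Incomplete dispersal could also lower counts, since a clump forms one colony. To conceal an additive yield, though, the mixture would need about threefold poorer recovery than identically treated monocultures. Nothing here suggests that, and a shared ceiling is much more plausible in such dilute broth.

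The result would show that mixing does not increase viable biofilm yield under these conditions, and that the net interaction is competitive. The likeliest explanation is that the strains divide a common supply of nutrients or space, with about one third each expected for equal competitors. It would not by itself demonstrate active antagonism. The pairwise mixtures will show whether competition is even, with each strain near half its solo count, or whether particular strains suppress others more strongly.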